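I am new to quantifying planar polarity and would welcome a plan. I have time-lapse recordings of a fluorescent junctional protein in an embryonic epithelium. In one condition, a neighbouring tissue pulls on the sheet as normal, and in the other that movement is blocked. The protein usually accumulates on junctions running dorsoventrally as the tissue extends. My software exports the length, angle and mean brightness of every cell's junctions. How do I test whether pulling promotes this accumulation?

Measure how strongly each cell is polarised separately from where its polarity points. It is tempting to sort junctions into dorsoventral and anteroposterior bins and divide their intensities. However, pulling turns junctions, and bright ones can enter the dorsoventral bin without acquiring any protein.

Begin by confirming that fluorophore dosage and imaging match. Register the recordings to the beginning of extension, and test the timing against an unaffected event, such as a wave of divisions. Follow cell elongation and the orientations of cells and junctions to see when geometry differs between conditions.

Next comes the essential calculation. Describe each cell in each frame by fitting brightness to m + a·cos2θ + b·sin2θ, where θ is the junction's angle to the anteroposterior axis. Its polarity strength is A = √(a² + b²), whichever way it faces. Never average a and b across cells beforehand, because cells facing different ways would partly cancel. Noise pushes A upwards, particularly in dim images, so obtain a baseline for each condition by randomly reassigning brightness values within cells.

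Your recruitment test is the comparison of A and dA/dt through time, with one replicate per embryo. Examine mean junctional density alongside them.

Then assess direction. The enriched junctions deviate from the dorsoventral axis by δ = ½·atan2(−b, −a). Compare |δ| and the projected score, A·cos2δ. If these differ while A does not, the evidence favours reorientation.

Finally, relate lengthening rate to brightening rate on junctions lying along the pull. If stretch enriches the protein, they should gain density faster than unstretched, stage-matched controls. If they merely keep pace, the cell is probably offsetting dilution.

Give confidence intervals, since similar curves cannot exclude slight mechanosensitivity. The evidence is limited and varies between labs, so inspect projected and unprojected curves together to learn what holds in your tissue.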